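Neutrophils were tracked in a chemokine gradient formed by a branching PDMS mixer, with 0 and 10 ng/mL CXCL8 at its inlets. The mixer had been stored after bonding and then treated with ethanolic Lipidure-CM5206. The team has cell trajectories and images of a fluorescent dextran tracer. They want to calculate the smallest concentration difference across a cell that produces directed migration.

Begin with what the cell experiences. For a cell of length L, the difference is ΔC = L × dC/dx. The threshold is therefore only as accurate as the local chemokine slope.

Next, balance the protein in a channel. At flow Q, once the initial liquid has been displaced, Q × (Cin − Cout) equals the rate of wall uptake, U. Thus Cout/Cin = 1 − U/(Q × Cin). With a dilute, slow feed, modest uptake can remove a large fraction. Dextran reports mixing but does not share the chemokine's binding, so its profile is informative only if U is small.

Making U small requires a blocking layer that stays put. Ethanol scarcely expands PDMS, and Lipidure deposited from it can leave adsorption essentially unchanged. Chloroform expands the network, which probably lets chains penetrate and lock in during drying. That leads to the procedure.

1. Complete plasma bonding first.
2. Under a fume hood, combine absolute ethanol and chloroform at 1:9 by volume.
3. For 0.5 wt%, solve m/(m + S) = 0.005, where m is polymer mass and S is solvent mass. This gives m = S × 0.005/0.995, or 71 mg for 14.2 g.
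4. Fill and drain the mixer through glass and PTFE, keeping the migration surface uncoated. Choose a brief contact time on a spare.
5. Dry until size recovers and mass levels off, then sterilise and rinse with buffer.

To verify blocking, perfuse 0.2 mg/mL FITC-BSA for three hours, rinse, and image coated and bare walls identically. Each intensity is background B plus a term proportional to bound protein, so residual adsorption is (Icoated − B)/(Ibare − B).

Finally, the anchoring mechanism is inferred, and albumin cannot vouch for CXCL8. Measure chemokine recovery at working concentration. Once it is nearly complete, record fresh trajectories and calculate ΔC.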